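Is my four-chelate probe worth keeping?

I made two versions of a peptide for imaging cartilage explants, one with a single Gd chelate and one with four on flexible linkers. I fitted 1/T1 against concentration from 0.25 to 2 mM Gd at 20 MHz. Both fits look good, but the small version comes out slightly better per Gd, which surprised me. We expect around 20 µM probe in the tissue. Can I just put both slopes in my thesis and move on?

Best answer: Dilute them further first. When a monomer matches or beats its multimer per Gd, suspect that the monomer is sticking to itself. That slows its rotation and could make it look about twice as good at millimolar levels as at your working concentration. Good fits do not exclude this.

Run about eight concentrations of each, from 0.02 to 2.5 mM Gd, using stocks of measured Gd content. Make several blanks and repeat the low points, since their signal above background is small. For each tube, subtract the buffer's 1/T1 from the sample's, both in s⁻¹, and divide by mM Gd. Plot those individual relaxivities, with error bars, against log concentration.

Keep your slope wherever that plot is horizontal. Where it climbs, show the whole curve and quote the dilute plateau with its concentrations. No plateau means your lowest trustworthy point is probably a ceiling. Then compare per molecule near 20 µM probe, multiplying the multimer's r1 by four.

This behavior has been described for only a few peptides, so let your dilutions decide. Flexible linkers can also limit a multimer's relaxivity.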